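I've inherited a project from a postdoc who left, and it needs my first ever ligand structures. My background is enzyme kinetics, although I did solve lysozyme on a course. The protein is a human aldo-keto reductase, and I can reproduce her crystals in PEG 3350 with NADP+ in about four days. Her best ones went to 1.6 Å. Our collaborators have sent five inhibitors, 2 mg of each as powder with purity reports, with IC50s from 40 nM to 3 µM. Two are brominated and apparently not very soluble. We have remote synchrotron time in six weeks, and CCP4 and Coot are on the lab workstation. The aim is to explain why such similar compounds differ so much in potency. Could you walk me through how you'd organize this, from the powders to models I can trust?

I'd try soaking first and co-crystallize in parallel, since aldo-keto reductase inhibitors can open pockets that soaking misses.

1. This week, make 50 to 100 mM DMSO stocks and freeze aliquots. Start trays and practice refining her data.
2. In week two, test DMSO tolerance, then soak at 1 to 5 mM in mother liquor with NADP+ and about 5% DMSO, for two hours and overnight.
3. For co-crystals, especially of the brominated pair, add threefold excess inhibitor to dilute protein with NADP+, then concentrate, spin and seed.
4. By week five, freeze six crystals per compound plus DMSO controls, using soak solution with 20% ethylene glycol.
5. Collect 360 degrees, near 0.91 Å for the brominated compounds so anomalous peaks locate bromine.
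6. Run Dimple with her model and free-R flags, using Phaser if the crystal form changes. Rebuild protein and NADP+ first, saving that unbiased difference map.
7. Generate AceDRG restraints, fit in Coot and refine in Refmac. Look for convincing omit density, real-space correlation above about 0.9, sensible contacts and B-factors near those of neighboring residues. Have a crystallographer check each model.

Meanwhile, measure Ki values under identical conditions. Your 75-fold range is only about 2.6 kcal/mol, so the explanation may be as subtle as a displaced water.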